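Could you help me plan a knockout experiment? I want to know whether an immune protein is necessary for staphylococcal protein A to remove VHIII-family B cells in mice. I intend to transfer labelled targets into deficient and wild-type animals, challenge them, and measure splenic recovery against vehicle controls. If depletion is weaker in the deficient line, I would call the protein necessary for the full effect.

Compare the two lines' serum antibodies before interpreting any shortfall. Measure total IgG, subclasses and protein A-binding IgG by immunoassay. Totals alone won't do, because protein A needs IgG and mouse subclasses support it very unequally.

In mice without complement C1q, supplying human IgG lifts depletion about twofold, to the wild-type level. Your line may behave differently, but if it follows suit, you would be calling a dispensable protein necessary.

With matching sera, add back your protein or block it acutely in wild types. Otherwise, proceed as follows.

1. Assign each genotype to protein A or vehicle, with or without added IgG.
2. Inject 1 mg of human polyclonal IgG intraperitoneally 24 hours ahead of transfer. Avoid monoclonal VHIII-family IgG2a, since the challenge can then kill rapidly.
3. Give 1 mg of endotoxin-free protein A intraperitoneally four hours after transfer.
4. Count splenic targets 72 hours later, and compute 1 − (treated recovery / mean recovery in the corresponding vehicle group).

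If the difference survives, move to add-back or blockade. If it disappears, limit your claim to the protein being unnecessary when this IgG is provided.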